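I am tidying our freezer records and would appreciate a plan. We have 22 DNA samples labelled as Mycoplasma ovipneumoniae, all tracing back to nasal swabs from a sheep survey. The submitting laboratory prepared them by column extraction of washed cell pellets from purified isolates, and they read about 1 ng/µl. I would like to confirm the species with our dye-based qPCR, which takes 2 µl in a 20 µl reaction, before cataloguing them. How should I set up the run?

Inhibition in sheep nasal extracts comes from material collected along with the organism, such as mucus, debris and host cells. When DNA is extracted directly from the swab, it can be severe enough that a 1:10 dilution detects many samples missed neat.

Your DNA came from washed, purified isolates, so the nasal material was left behind before extraction. Each reaction will also receive only about 2 ng of DNA. There is no reason to add paired dilutions here, and you can follow the ordinary procedure.

1. Run 2 µl of each sample as supplied, in duplicate, with a known positive and no-template controls.
2. Expect early amplification, since nearly all the DNA is bacterial. Make sure that the software's baseline window ends before the curves rise.
3. Confirm samples that amplify strongly and match the control's melt peak.
4. Resolve any negative, unusually late or oddly melting sample by sequencing a 16S or rpoB product, as it could be a related mycoplasma that was mislabelled.

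Then enter the confirmed identities in your catalogue.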